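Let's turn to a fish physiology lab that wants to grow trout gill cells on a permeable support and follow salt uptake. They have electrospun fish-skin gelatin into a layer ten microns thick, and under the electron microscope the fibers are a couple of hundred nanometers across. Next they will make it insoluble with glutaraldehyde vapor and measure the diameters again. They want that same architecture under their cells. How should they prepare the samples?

Ask yourselves what else evaporates from that dish. It's mostly water, and water can make gelatin fibers fatten and run together. A frame won't stop that, and if you back off the crosslinking, your scaffold dissolves.

So give the water somewhere else to go. Spin about 175 microns of polyvinylpyrrolidone fibers, PVP for short, and spin the gelatin onto that. Put the whole thing in a closed chamber in the hood, starting with 90 minutes over 25% glutaraldehyde. The PVP collapses into a film. Doesn't it swallow the gelatin? Surprisingly, it appears to take the moisture and leave the fibers above at their original width. You then clamp the stack dry, dissolve the PVP, quench with glycine, and wash.

Now, that explanation is unproven, and gelatins from different animals behave differently. Our fish lab should therefore measure about a hundred fibers before and after, with and without the backing, and confirm that the membrane lasts in medium. And when they see a smooth underside before soaking, they can relax, because that's the PVP.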